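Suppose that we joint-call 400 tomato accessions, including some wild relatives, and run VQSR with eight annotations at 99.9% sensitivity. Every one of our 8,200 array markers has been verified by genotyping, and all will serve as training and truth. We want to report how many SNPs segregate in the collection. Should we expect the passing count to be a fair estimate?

Best answer: Notice that the examples defining a good result are chosen without reference to the measurements being graded. Independent confirmation makes an example true, but it may still look terrible in your data. A threshold stretched to include terrible-looking truths probably includes plenty of falsehoods too.

In your case, genotyping confirms the markers, while sequencing annotations do the grading. Some tomato array sites have poor mapping quality or strand bias in read data. VQSR treats these as patterns to accept, and your setting requires it to keep all but roughly eight markers. The 99.9% describes that retention and says nothing about how many passing SNPs are real. Expect a count that is probably too high, making the collection look more variable than it is. The excess could be substantial, though the evidence is narrow and indirect.

Before reporting a number, screen the verified markers with hard filters on your own calls. Take their annotated records from the raw VCF, and reject those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Check the limits against your distributions, and don't be alarmed at losing something like a tenth. Use only the retained markers for both training and truth, recalibrate the raw callset at 99.9%, and take your count from that run.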